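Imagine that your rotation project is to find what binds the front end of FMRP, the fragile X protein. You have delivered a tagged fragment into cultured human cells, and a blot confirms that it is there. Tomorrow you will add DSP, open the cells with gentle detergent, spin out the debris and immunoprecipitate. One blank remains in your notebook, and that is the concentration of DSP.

Most of you would write one millimolar. But FMRP lives in large RNA-protein assemblies, and that dose can send most of your bait out with the debris. Halve it four times and you may still be too high. Write ten micromolar, a hundredfold less, for thirty minutes at room temperature. Then bracket it from 0.5 to 100 micromolar, include untreated cells, and blot pellet and supernatant. Take the highest dose before bait or a known partner shifts toward the pellet. The evidence here is slim, so check on a non-reducing gel that you actually crosslinked something.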